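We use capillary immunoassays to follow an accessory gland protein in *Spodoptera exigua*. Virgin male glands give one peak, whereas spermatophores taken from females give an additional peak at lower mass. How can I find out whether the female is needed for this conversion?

Males of this species finish a spermatophore even after losing their mate, so you can sample one formed outside her. Dissected specimens have met both sexes' enzymes and cannot settle this.

Gently separate virgin pairs five minutes into copulation, let each male finish, and snap-freeze his spermatophore promptly. Extract with protease inhibitors and run it beside your two existing sample types. If the smaller peak appears, that points to a male protease. Brief coupling could leave female traces, so treat it as good evidence short of proof.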